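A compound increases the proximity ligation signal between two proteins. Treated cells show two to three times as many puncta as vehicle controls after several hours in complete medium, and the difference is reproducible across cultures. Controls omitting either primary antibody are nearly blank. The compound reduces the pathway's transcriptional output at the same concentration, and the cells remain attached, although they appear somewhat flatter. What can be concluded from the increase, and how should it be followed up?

The compound reproducibly increases detectable proximity of the two epitopes, within roughly 40 nm. That could reflect more complex, but does not establish direct binding or explain the reduced transcription. Omitting primaries only tests detection background.

I would follow up in this order:

- Reanalyze puncta per cell and per area, using full z-stacks, because flatter cells put more signal in one plane.
- Measure both proteins by blot and immunofluorescence, since increased abundance or relocalization can raise the counts.
- Knock down each protein to confirm antibody specificity in treated cells.
- Compare dose responses and sample at 15, 60 and 240 minutes. A rise preceding flattening and transcriptional changes favors a direct effect.
- Check whether stimulating starved cells lowers the signal, since signaling can dismantle complexes. If so, a compound that prevents the drop without changing resting counts may be blocking release, directly or upstream.

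If the increase holds, confirm it by co-IP or NanoBRET. An interaction-defective mutant can then test whether repression requires the association.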